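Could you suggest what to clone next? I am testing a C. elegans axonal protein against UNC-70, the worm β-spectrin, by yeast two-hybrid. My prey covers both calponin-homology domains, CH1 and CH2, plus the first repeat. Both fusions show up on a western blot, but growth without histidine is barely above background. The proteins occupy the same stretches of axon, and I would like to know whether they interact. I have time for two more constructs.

Most people would first drop CH1 and keep CH2 whole. That retains CH2's first helix, which can keep binding barely detectable in mammalian β-spectrins. Find that helix by alignment and start one prey immediately after it, continuing through the linker and first repeat. Make your second prey identical, but with the helix restored. Confirm expression and compare them across 0–200 mM 3-aminotriazole, including 1, 2, 5 and 10 mM. This pair tests whether the inhibition carries over to worms. If the shorter prey wins, check for stickiness using bait point mutants.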